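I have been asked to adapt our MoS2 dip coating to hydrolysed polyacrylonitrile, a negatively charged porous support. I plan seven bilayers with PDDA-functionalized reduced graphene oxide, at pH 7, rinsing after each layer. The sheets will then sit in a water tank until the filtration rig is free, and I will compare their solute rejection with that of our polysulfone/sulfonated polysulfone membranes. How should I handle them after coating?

The first worry would be an overthick film, but seven bilayers is well below the dozen or so at which our coatings begin to delaminate.

What bothers me is putting a fresh deposit into more liquid and assuming that it stays. A bond good enough for assembly may give way afterwards, leaving me to measure a surface I never intended. On printed gene-delivery arrays, even a rinse can mix up neighbouring spots, possibly by shifting vector or loosely settled cells.

My tank could do the same to nanosheets held by charge. Rejection would read low, and I might dismiss the new support when the fault lay in my handling.

On polysulfone/sulfonated polysulfone, never-dried MoS2 coatings can peel in water, and partial drying stops visible loss at a modest cost in permeability. I can only suspect that this carries over. I will dry trial coupons at 60 °C for 10 minutes, short of dehydrating them, then immerse them alongside undried ones. I will look for brown film and bare patches, and measure rejection before and after storage. Dried and undried bare supports will show what heating costs the polyacrylonitrile itself. If the undried coating lifts, I will give every sheet the mildest drying that holds it before it goes into the tank.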